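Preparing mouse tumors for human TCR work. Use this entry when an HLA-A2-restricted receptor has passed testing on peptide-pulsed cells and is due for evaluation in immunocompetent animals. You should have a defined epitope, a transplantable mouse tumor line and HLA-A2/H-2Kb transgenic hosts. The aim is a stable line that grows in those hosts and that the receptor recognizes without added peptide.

1. Encode, in order, the human β2m leader, epitope, 15-residue glycine-serine linker lacking cysteine, mature human β2m, 20-residue glycine-serine linker and membrane-anchored HLA-A2/H-2Kb heavy chain. Retain Y84 and add H74L (mature numbering). This choice matters most, because versions pairing mouse β2m with Y84A or a disulfide trap can be completely nonstimulatory.
2. Prepare an irrelevant-epitope counterpart to define background.
3. Verify the effectors on pulsed cells expressing untethered heavy chain, to exclude receptor failure. Raise low HLA with IFN-γ beforehand.
4. Detect surface human β2m to establish expression, then measure killing and cytokines against both trimers. Include neat supernatant to catch weak signals. Repeat for every epitope, since the design has had little testing.
5. Troubleshoot β2m species and groove residues one at a time, because their individual contributions are unresolved.
6. Run a barely binding TCR on each tumor line, as dense antigen can exaggerate potency.
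7. Check growth against parental tumors in the transgenic hosts to detect rejection, which human β2m does not necessarily cause.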